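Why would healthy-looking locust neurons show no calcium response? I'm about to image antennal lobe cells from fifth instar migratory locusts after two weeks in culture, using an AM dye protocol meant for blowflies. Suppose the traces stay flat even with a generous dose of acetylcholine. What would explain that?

The neurons could be responding unseen. Several popular AM dyes fail to give a useful cytosolic signal in cultured migratory locust neurons. The reason is unsettled: the cells may compartmentalise and expel the dye, take up too little, or cleave the ester incompletely.

Cal-520 AM does work in your preparation, so begin with it, at 8 µM in HEPES-buffered L15 for 90 minutes at 30 °C. After acetylcholine, apply 5 µM calcimycin with extracellular calcium present. Interpret a flat trace only when this ionophore then produces an unmistakable rise.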